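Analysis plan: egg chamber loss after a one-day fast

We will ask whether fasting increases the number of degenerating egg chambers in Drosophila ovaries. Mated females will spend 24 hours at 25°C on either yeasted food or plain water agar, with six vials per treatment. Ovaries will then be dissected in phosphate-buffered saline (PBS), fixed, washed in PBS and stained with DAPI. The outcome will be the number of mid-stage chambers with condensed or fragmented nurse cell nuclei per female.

We considered whether the use of PBS calls for an additional treatment group. It matters when adults live on it through a long fast. Females of at least one laboratory genotype, starved at 29°C, die earlier on PBS-based medium than on 2% agar with the minerals and buffer of the chemically defined holidic diet, where they can reach about ten days. That agar is therefore preferred to PBS for extended starvation. With either, attributing death to spent reserves requires triglyceride and glycogen measurements in dying flies.

Our females will fast on water agar and first meet PBS at dissection. Neither survival nor reserve exhaustion is an outcome, so no additional group is needed.

Both treatments will be dissected in alternating order, fixed promptly and washed identically. Slides will be coded before scoring. Counts will be averaged within each vial, because females housed together are not independent replicates.

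We will use PBS as planned and report the difference between fasted and fed vial means with its 95% confidence interval.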